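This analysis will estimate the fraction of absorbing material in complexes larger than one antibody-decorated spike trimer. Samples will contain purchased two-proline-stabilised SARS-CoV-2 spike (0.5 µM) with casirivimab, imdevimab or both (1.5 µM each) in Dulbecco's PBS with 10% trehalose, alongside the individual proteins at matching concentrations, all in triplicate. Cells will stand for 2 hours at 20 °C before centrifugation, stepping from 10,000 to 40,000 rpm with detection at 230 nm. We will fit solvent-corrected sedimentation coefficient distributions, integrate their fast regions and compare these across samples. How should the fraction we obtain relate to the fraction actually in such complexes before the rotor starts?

The straightforward reading is that the fast region's share of the integrated signal approximates the share of absorbing material in large complexes at loading. These antibodies bind with roughly nanomolar affinity or better, far below the concentrations used, and two hours allows ample time for binding. Complexes also sediment through a solution of slower, free antibody, which helps keep them occupied. Starting at 10,000 rpm lets us follow species of hundreds of svedbergs before they pellet, while the higher speeds resolve single trimers and free IgG. Trehalose slows sedimentation, which the density and viscosity correction accounts for. We will place the integration limit above the decorated trimer, since bound antibody alone makes a trimer sediment faster than bare spike.

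What could undo this reading is aggregate already present in the purchased spike or antibodies, because a sedimentation coefficient does not reveal what a particle contains. To mislead us, however, that material would have to contribute substantially to the fast signal and go unrecognised. Each protein is being run alone at the same concentration, in the same buffer and after the same wait, so such aggregate would appear in those distributions. We can sum their fast signals in absorbance units and compare that background with each mixture. For illustration, if 5% of the spike were aggregated and spike supplied half the absorbance, it would account for about 2.5 percentage points, or somewhat more once coated with antibody. That could blur a very small increase, but it could not pass for substantial cross-linking.

The straightforward reading therefore holds. The measured fraction should be close to the fraction present before the rotor starts, and a fast signal clearly above the single-protein background and replicate scatter can be attributed to antibody-dependent complexes. We will report it as a fraction of absorbance at 230 nm, including both spike and antibody.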